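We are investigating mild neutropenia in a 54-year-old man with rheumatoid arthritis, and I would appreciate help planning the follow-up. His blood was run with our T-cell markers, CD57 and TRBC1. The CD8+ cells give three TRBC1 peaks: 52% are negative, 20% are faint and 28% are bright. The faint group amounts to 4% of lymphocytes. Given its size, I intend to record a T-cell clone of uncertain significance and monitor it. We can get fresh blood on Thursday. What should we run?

Use Thursday's sample to find out whether there is a clone to monitor. A faint peak often appears in benign blood stained for TRBC1 alone, so it neither establishes nor excludes one. Record the current finding as an indeterminate TRBC1-dim subset, and do not add those events to either neighbouring peak.

Put TRBC1 and TRBC2 into one tube with your other markers. After excluding γδ cells, seek a distinct population by phenotype, such as CD8+ CD57+ cells with reduced CD5 or CD7. Gating on the faint peak itself would assume the answer. Collect 200 or more events in the gate, plot the isoforms against each other, and divide the TRBC2-positive count by the TRBC1-positive count.

Background CD8+ cells should separate cleanly, with a ratio of around 1.8. In the suspect gate, values from 0.18 to 5.7 give no evidence of restriction, while values outside that range indicate it. Check these limits on your own controls.

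Only if restriction is shown should you consider your proposed label. Even then, his arthritis and neutropenia mean that large granular lymphocytic leukaemia needs consideration, however small the clone.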